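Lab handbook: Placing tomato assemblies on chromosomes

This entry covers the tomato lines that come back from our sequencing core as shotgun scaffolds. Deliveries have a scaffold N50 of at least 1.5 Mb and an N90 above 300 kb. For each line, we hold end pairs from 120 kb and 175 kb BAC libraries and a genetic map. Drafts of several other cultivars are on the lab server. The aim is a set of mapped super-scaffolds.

1. Compare scaffold lengths with insert sizes, because this decides the order of work. When inserts are four to six times longer than scaffolds, pairs pass over neighbors and create interleaved chains, so intermediate links from a relative's draft must come first. Our N90 exceeds both insert sizes. Proceed directly with the BACs and leave the other cultivars out.
2. Align the BAC ends and keep pairs in which both reads map uniquely, since repeats produce false connections.
3. Scaffold with the 120 kb library and then the 175 kb library. Shorter links settle nearby relationships before longer ones extend them.
4. Accept a join only when at least two clones agree on orientation and distance, because a single clone may be chimeric.
5. Anchor the super-scaffolds to the genetic map, and plot genetic against physical marker positions. Abrupt jumps identify joins or markers that need inspection.
6. Compare the final span with the expected genome size. This routine check catches oversized gaps and regions counted twice before the assembly is released.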